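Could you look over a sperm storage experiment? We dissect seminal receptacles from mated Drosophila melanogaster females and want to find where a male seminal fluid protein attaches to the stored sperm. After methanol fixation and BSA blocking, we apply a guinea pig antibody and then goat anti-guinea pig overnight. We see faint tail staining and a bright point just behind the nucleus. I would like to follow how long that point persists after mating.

The bright point lies where most tested goat and donkey IgG secondaries bind mature fly sperm unaided, at or beside the centriole. Your stored sperm are mature, so a time course could simply track your secondary. The binding is known from seminal vesicle sperm, so check yours by omitting the primary.

Most importantly, change to an anti-guinea pig reagent made of VHH or chicken IgY. Another goat or donkey product will probably behave like the first. Apply the new conjugate overnight at 4 °C, give three five-minute washes in PBS with 0.1% Triton X-100 and three in PBS, then stain DNA and mount.

Only a few such conjugates have been tried, so run yours alone on stored sperm at each time point with identical settings, and choose a dilution that leaves the nuclear base dark. Immature testis cells could falsely reassure you. Include matched nonimmune guinea pig IgG too, since the primary might stick. Follow the point only if it survives the new detection, is absent from these controls, and disappears when the males lack your protein.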